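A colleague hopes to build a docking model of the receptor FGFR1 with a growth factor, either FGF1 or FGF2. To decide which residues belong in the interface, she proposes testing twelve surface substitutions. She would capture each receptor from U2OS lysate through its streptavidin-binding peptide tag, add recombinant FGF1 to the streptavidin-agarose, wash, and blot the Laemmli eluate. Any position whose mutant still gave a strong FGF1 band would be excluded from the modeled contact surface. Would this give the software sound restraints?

**Review:** The exclusions would be unsafe. Recombinant FGF1 binds strongly to streptavidin-agarose without any receptor, and Laemmli buffer releases it into the same sample as receptor-bound ligand. A mutation that destroys a key contact could still produce a band, steering the model away from the real interface.

She should first incubate each growth factor separately with empty resin, at her intended dose and with her washes. These eluates belong on a blot with known fractions of input and matching wild-type pull-downs. FGF1 is acceptable if empty resin retains far less than receptor resin. If only FGF1 sticks, she should use FGF2. Should both stick, changes to blocking, washes or support are worth trying, with success judged by repeating the test.

The following FGF2 procedure works for this tagged receptor in U2OS lysate:

1. Lyse in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40, supplemented with 1 mM PMSF and protease inhibitor cocktail. Briefly sonicate, then clarify.
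2. Bind to resin for one hour at 4°C, and rinse with lysis buffer followed by phosphate-buffered saline (PBS).
3. Incubate each sample with 5 µg FGF2 for one hour at 4°C. Process an equal volume of empty resin alongside, as well as beads exposed to lysate lacking tagged receptor.
4. Wash in lysis buffer containing 0.3% Nonidet P-40, then in PBS.
5. Elute with Laemmli buffer and probe for FGF2 and FGFR1.

Each mutant's score is (ligand signal − empty-resin signal) ÷ captured receptor. The control lysate shows whether other captured material contributes. Before treating any mutant as unaffected, she should titrate the ligand downward, since saturation can disguise a weakened contact.

FGF2 scores do not measure FGF1 binding. She should therefore choose the ligand by the empty-resin test, derive restraints from the corrected scores, and dock that same ligand.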